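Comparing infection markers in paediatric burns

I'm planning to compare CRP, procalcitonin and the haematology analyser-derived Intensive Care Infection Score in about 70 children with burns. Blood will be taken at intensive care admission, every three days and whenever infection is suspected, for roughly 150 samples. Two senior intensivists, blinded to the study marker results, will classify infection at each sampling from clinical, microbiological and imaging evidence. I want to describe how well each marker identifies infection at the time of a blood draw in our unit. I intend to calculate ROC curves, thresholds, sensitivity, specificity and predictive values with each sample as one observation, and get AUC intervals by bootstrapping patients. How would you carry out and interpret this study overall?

If the final ranking proved wrong, one suspect would be frequently sampled children carrying extra weight. However, the question concerns performance at a blood draw in this unit, and those children really do contribute more draws. Weighting samples equally matches that aim, while bootstrapping whole patients handles their correlation. At roughly two samples per child, domination by a few is also unlikely.

A less visible failure would lie in the reference diagnosis. Burn inflammation mimics infection, and routine CRP or leucocyte results in the notes could favour related markers despite blinding. Independent adjudication using cultures and imaging limits this, particularly if those routine values are masked. Some misclassification will remain, but probably less than would invalidate the comparison.

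The study can proceed as planned. Define infection beforehand, record adjudicator agreement, and report the numbers of infected samples and children. Use the same patient resamples for all three markers to obtain intervals for AUC differences, sensitivity, specificity and predictive values. Thresholds chosen from these data will look somewhat optimistic and need validation. The results will describe accuracy per draw under this unit's sampling schedule and infection prevalence. With perhaps a few dozen infected samples, AUC intervals of roughly ±0.1 are plausible, so only sizeable differences will establish a better marker.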